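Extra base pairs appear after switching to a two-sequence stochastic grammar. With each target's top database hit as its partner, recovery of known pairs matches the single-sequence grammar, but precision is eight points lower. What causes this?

My best bet is that the top hits are too similar to their targets. A pairwise grammar gains its advantage from substitutions that preserve or break pairing, and a nearly identical partner supplies few of either. If the grammar was trained on more divergent pairs, it can also read conservation itself as evidence of pairing, so chance stems get promoted while recovery of real ones stays flat.

Plot the per-target change in precision against partner identity. If the loss is concentrated above about 90%, choose full-length homologs at roughly 60 to 85% identity instead. Folding each target with a copy of itself is a quick confirmation, since the same extra pairs should appear.

Next, the two grammars may differ in their readiness to pair bases, through training or decoding. Suspect this if the excess persists at every identity. With maximum expected accuracy decoding, sweep the pairing weight for both and compare precision at matched recovery. Overlapping curves mean you only need a stricter setting, chosen on held-out families. If the pairwise curve stays lower, retrain on examples matching your divergence range.

Poor partners or alignments are the third candidate, especially if a few targets account for most of the loss. Top hits can be fragments or pseudogenes, so require about 90% coverage, extend local hits to the full RNA, and loosen any alignment constraints.

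Before changing much, look at where the extra pairs fall. Consensus references often omit real pairs, so additions that extend known helices or fill unannotated regions may be correct. Rescore both methods counting only pairs that contradict the reference as false, and see whether the gap survives.

If none of this helps, use three to five diverse partners and keep the majority pairs, falling back on the single-sequence fold for targets with no suitable homolog.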